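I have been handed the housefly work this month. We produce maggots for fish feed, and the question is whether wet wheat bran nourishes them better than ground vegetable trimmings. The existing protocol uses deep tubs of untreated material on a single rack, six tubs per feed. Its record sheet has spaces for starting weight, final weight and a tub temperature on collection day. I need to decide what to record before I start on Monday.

I should put a temperature logger in the centre of each tub as I fill it. Damp, unsterilised feed can warm early as microbes multiply, or late as the maggots grow. A shared rack does not prevent that, and by collection day an early spike may have vanished. With soldier flies, such gaps can exceed 20 °C and then close. I cannot assume that size for houseflies in our tubs, so I need my own curves.

Each day I will also take pH and edge temperature, note where the maggots sit, and weigh a sample. They may escape a hot centre, so their position matters. Growth in percent per day is 100 × ln(later weight / earlier weight) / days elapsed. I will plot it beside temperature, look for slowing around or after each peak, and count survivors at the end.

If the feeds track each other throughout, I can worry less about heat. Otherwise, I cannot credit nourishment alone, and I will need to rerun both feeds with and without cooling.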